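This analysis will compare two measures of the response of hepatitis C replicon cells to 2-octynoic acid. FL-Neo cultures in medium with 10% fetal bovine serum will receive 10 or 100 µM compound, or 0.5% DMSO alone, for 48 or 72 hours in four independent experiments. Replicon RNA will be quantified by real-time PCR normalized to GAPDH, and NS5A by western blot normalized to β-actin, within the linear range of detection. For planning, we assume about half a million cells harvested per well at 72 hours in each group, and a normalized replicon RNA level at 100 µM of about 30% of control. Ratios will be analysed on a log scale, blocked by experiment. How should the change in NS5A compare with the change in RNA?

I picture a replicon cell as the compound arrives. It already holds viral RNA and a stock of NS5A. If replication slows, the RNA decays faster than it is replaced, and because that same RNA is the message for the polyprotein, NS5A production falls with it. The cell stays in serum-containing medium until harvest, and a prompt wash and lysis give it little time to change either pool.

I wonder first whether the cell is simply sick or arrested. Replicon levels depend on host growth, so that could lower both signals without any specific antiviral action. But the plan assumes about half a million cells in every group at 72 hours. With equal seeding, substantial killing or arrest would leave visibly fewer treated cells over what is roughly two doublings. Normalizing to GAPDH and actin also removes simple differences in the amount of material. If the counts hold, toxicity is an unlikely explanation for a 70% loss.

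Next I ask whether old NS5A could linger after its message has gone. Taking a rough half-life of 10 to 20 hours, only about 4 to 20% of the starting protein would survive 48 hours, and about 1 to 8% would survive 72, even before dilution by growth. To hide the response, NS5A would have to last for days in cells that were barely dividing. Most of what reaches the blot will therefore have been made during treatment, although it will reflect slightly earlier RNA levels.

I expect NS5A to fall in the same direction and by about the same factor as the RNA, to roughly 30 to 40% of control at 100 µM by 72 hours. It may trail the RNA somewhat at 48 hours, and both should change less at 10 µM. On the log scale, the two effects should be similar, with RNA near −1.7 log2 units and the blot the less precise estimate.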